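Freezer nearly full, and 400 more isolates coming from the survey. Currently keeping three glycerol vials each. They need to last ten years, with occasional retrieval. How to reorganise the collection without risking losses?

I'd keep two vials per isolate at −80°C, one working and one untouched master in a separate freezer, ideally in another building. That frees two thirds of your current space, and the newcomers need only five 81-place boxes per site.

- Freeze fresh, pure growth in 15 to 20% glycerol in gasketed cryovials.
- Before discarding third vials, revive about 5% of isolates across ages and species, checking further wherever any fail. Keep three for fastidious or irreplaceable strains.
- Move boxes on dry ice, recording every position.
- Retrieve by scraping without thawing.
- Alarm both freezers and check a sample for viability yearly.

If you have no second freezer, borrow or rent rack space, since three vials stored together can all be lost in one breakdown.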